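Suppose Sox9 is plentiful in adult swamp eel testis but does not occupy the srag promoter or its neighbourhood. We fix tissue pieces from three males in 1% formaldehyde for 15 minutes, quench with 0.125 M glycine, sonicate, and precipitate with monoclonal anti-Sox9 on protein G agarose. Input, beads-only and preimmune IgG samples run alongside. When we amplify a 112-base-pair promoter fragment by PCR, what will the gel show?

Formaldehyde links Sox9 to the DNA it is touching, and sonication breaks the chromatin into pieces, typically a few hundred base pairs long. Because Sox9 is plentiful, we expect the antibody to recover it along with fragments from its real binding sites. Those fragments will not amplify with our srag primers. Since Sox9 is also absent from the neighbourhood, we do not expect a nearby site to carry the promoter down on the same piece of DNA.

We might wonder whether crosslinked chromatin could stick to the antibody or agarose and give us a convincing band anyway. A little always carries over, roughly hundredths of a percent to a tenth of a percent of the starting material after normal washing, whereas a well-occupied site often yields ten or more times that background. Fifteen minutes in 1% formaldehyde followed by glycine is ordinary fixation for tissue pieces and gives us no reason to expect unusual trapping. The beads-only and preimmune IgG samples also contain the same chromatin and go through the same washes, so general stickiness should appear in those lanes too. With enough PCR cycles we could make this trace visible, but we would see it in the controls as well and would not read it as binding. To be misled, we would need the monoclonal to recover this fragment much more efficiently than the controls do, and nothing here suggests that it would.

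For each of the three males, we therefore expect a clear 112-base-pair band in the input lane, confirming that the template is present and the PCR works. The beads-only and IgG lanes will be blank or very faint, and the anti-Sox9 lane will look much like them, showing no enrichment of the srag promoter.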